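A bar of light just 20 µm wide can stimulate many of the overlapping inputs to a retinal neuron. Recording the neuron gives their sum, and simulations show that differences in the areas they cover can disappear within it. To learn their shapes, one must record them singly.

Bacteria in a plastic well may form both a ring at the air surface and a film below. When only the film responds to a treatment, a thick ring makes the total staining look nearly constant. Either total conceals variety among its contributors.

Exercise.

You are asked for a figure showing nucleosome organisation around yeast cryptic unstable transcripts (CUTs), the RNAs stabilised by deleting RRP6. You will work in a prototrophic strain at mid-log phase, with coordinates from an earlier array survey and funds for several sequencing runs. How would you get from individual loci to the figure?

Solution. Going from many loci to one line is another summation, and whatever a subset contributes will look like a small property of the lot. Each locus is like one retinal input, while confirmed and doubtful CUTs resemble the two bacterial layers. In the array list, around a fifth are doubtful, probably including stable RNAs, and they produce most of a shallow 3′ dip. A single line would present it as CUT architecture.

Here location won't separate the groups, so spend some of the sequencing on checking every entry's stabilisation. Run strand-specific RNA-seq on replicate wild-type and rrp6Δ cultures. From normalised coverage, compute (mutant + 1)/(wild type + 1) at each nucleotide, and confirm entries that hold at about two or above. Show the full, confirmed and unconfirmed sets as three lines around each transcript end, and write the caption's claims about CUTs from the confirmed line.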